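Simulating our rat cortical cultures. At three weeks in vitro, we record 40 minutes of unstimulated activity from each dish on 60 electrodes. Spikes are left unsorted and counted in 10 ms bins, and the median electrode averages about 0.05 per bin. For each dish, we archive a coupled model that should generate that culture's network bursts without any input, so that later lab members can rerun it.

1. Fit the mean count λ = λmax/(1 + exp(−H))^γ, including λmax and γ, with H equal to bias plus filtered spikes minus adaptation. Exponential models seldom burst.
2. Use a negative-binomial likelihood with shape r at five times the median electrode's mean, here 0.25. Its excess variance, λ²/r, lands mostly within bursts and seems to terminate them: big counts add little at saturation, but successive zeros can extinguish activity.
3. Replace self-history with about five shared adaptation timescales and gains, updating c ← c(1 − dt/τ) + S·dt/τ for count S. This provides post-burst refractoriness.
4. Check free-running burst lengths, sizes, gaps and recruitment order, because good one-step prediction does not guarantee bursting.
5. Archive the sampler as Poisson(gλ), with g drawn from Gamma(shape 0.25, scale 4) independently per electrode and bin. This step matters most. Dropping g should give frequent, prolonged bursts, whereas refitting under Poisson should give very few.
6. If anyone must drop g, measure the change in simulation, because the evidence is slim and the effect's size is unknown.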